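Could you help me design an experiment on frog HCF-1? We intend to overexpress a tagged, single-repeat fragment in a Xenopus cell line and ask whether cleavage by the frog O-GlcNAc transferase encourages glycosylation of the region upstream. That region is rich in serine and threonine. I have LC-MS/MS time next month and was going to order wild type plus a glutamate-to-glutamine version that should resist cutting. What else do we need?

Above all, you need a control that blocks cutting while keeping that glutamate. With the human fragment overexpressed in HEK 293 cells, even glutamine or aspartate there lowers upstream glycosylation, probably by trapping the enzyme. Losing cleavage by other means changes little. Your pair could thus suggest a dependence that does not exist, so check for this with the frog enzyme.

1. Design a docking mutant. Align your repeat with the human one and change the threonines corresponding to positions 17, 19, 21 and 22 to alanine.

2. Design a deletion of the whole recognition sequence, including the docking residues. Keep wild type and your glutamine mutant for comparison.

3. Check predicted peptide coverage before ordering. If the upstream region lacks useful tryptic sites, put the same engineered lysines in all four constructs. Verify against the original fragment that they change neither cleavage nor overall glycosylation.

4. Express the constructs at matched levels in replicate cultures. Confirm by immunoblot that wild type is cut and the mutants are not.

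5. Purify the proteins and separate the wild-type precursor from its cleavage product on a gel. Digest and analyze those two species and each mutant separately.

6. Follow the same upstream peptide throughout. Divide the signal of each glycoform by the sum for every form of that peptide, counting the unmodified one.

7. Include UDP-GlcNAc in any follow-up binding assay. With the human enzyme, omitting it or substituting UDP hides the cleavage-site mutants' tighter binding.

8. Compare the distributions. Should the docking mutant lose glycosylation too, the modification may need that docking site, and you must separate recruitment from cleavage before concluding anything.

Otherwise, adopt the docking mutant as your main control. When it and the deletion both resemble wild type, conclude that cleavage has little effect on that peptide, however low the glutamine mutant reads.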